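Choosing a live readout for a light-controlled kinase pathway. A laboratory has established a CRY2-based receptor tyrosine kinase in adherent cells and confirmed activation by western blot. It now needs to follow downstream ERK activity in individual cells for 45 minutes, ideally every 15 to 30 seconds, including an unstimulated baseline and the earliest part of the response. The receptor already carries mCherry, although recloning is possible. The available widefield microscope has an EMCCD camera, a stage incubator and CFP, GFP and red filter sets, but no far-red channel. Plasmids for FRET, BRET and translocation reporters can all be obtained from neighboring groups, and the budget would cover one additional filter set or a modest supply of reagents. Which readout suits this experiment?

Use a far-red ERK kinase translocation reporter (ERK-KTR), and spend the budget on a Cy5 filter set. Excitation around 620 to 640 nm leaves CRY2 inactive, giving a true baseline while keeping the validated mCherry receptor. Check the lamp's output there before ordering.

Fuse the KTR to miRFP670 or a similar protein and express it modestly, ideally stably. Serum-starve for two to four hours, record five minutes of baseline, then image every 15 to 30 seconds at 20x, starting with 100 to 300 ms exposures. Stimulate through the GFP cube, initially for 0.2 to 1 second each minute, and measure the cytoplasmic-to-nuclear ratio. Include dark, growth factor and MEK inhibitor controls. Translocation trails ERK activity by up to a few minutes, so anchor the onset with a short phospho-ERK time course.

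The alternatives suit different circumstances:

- A red KTR is better if far-red signal is weak, but requires removing mCherry from the receptor and revalidating it.
- BRET avoids excitation light and transport lag, but single-cell signals are dim and substrate decays. With RLuc8 and coelenterazine-h, seconds of light near 440 nm can briefly dim the donor and mimic early activation, so start with 100 ms pulses at 490 nm and check that sensor-only cells stay flat.
- CFP/YFP FRET responds quickly, but its excitation activates CRY2, so it only suits experiments that can sacrifice the dark baseline.

Find cells using mCherry and put a red filter in the transmitted light path, since white light can activate the receptor before recording starts.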